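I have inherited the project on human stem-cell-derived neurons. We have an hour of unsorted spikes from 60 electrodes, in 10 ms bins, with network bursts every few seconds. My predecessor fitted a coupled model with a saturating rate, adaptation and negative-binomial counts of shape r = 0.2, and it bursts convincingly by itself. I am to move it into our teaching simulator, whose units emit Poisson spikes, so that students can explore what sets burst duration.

My first thought is that less noise will ignite fewer bursts. But where does the extra noise fall? At mean count λ, the variance is λ + λ²/r. That is 1.2 times Poisson at a quiet λ = 0.04, but six times at λ = 1, inside a burst. There, saturation blunts large counts, while runs of zeros can collapse the self-sustaining activity. So this noise seems mainly to end bursts.

If I copy the parameters into Poisson units, I should expect frequent, prolonged bursts, which spoils the very quantity the students will study. Very sparse bursting is what I should expect from refitting under Poisson, since the new couplings apparently cannot sustain the high state.

I will therefore carry the count distribution across. For every electrode and bin, I will independently draw g from Gamma(shape 0.2, scale 5), then sample Poisson(gλ), which is exact.

The evidence is qualitative and comes from one cortical preparation, so I will run both samplers freely and compare burst durations, sizes, intervals and activation order with our recording.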